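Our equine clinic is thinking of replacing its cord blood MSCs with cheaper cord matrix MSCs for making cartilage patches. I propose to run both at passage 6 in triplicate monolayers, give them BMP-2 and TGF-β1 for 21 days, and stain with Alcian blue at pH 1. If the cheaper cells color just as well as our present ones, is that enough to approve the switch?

No. These two equine sources give comparably blue monolayers, but only cord blood cells produce abundant cartilage matrix in 3D. Record where your stain sits, expecting it inside cord matrix cells and outside cord blood cells.

Let a 3D comparison decide the purchase. Put 500,000 cells on each type I/III collagen sponge and induce for 28 days with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, including controls without either factor. Judge safranin O staining and type II collagen protein. Expect the cheaper cells to fall well short, and keep making your patches from cord blood.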